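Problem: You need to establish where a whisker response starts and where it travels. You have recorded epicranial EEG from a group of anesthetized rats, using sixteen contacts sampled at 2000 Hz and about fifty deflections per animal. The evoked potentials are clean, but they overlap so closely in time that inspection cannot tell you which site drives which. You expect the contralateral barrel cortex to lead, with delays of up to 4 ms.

Fit a General Linear Kalman Filter to each trial separately at the full sampling rate, and average the resulting connectivity. This choice matters more than fine tuning. If your software fits all trials jointly, it adapts faster but with greater variance. At 2000 Hz with constants around 0.02, spurious links can then make barrel cortex indistinguishable from other sites. Good model fit does not exclude this fault, and changing only the order is unlikely to cure it.

1. Keep all clean epochs. Expect diminishing returns beyond roughly twenty.

2. Multiply the longest delay by the sampling rate to get the order, which is eight here. Go slightly higher if information criteria conflict.

3. Set the constants for noise covariance updating and coefficient drift to 0.02–0.05.

4. Filter each epoch, and build A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), where A_r contains the coefficients at lag r and Fs is 2000 Hz.

5. Calculate squared partial directed coherence from j to k as |A_kj|² / Σ_m |A_km|². Take its mean over epochs and the band of interest, then sum over the other contacts to obtain each sender's outflow.

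6. At the barrel contact's peak, subtract the next largest outflow from its own. Bootstrap this margin across rats, and look for a 95% interval wholly above zero.

7. Check the latency against physiology, allowing for the lag that separate fitting introduces. Confirm that expected targets receive more than equally distant control contacts.

8. Rerun with adjacent orders and constants, since the recommended values rest on limited evidence.

If the lag is unacceptable and you know the interaction timescales, apply an antialiasing filter, downsample to 500 Hz, and fit jointly with two lags and constants of 0.02–0.05. Very brief interactions may be lost. Joint fitting at full rate with constants near 0.001 is less well established and gives up the faster tracking.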